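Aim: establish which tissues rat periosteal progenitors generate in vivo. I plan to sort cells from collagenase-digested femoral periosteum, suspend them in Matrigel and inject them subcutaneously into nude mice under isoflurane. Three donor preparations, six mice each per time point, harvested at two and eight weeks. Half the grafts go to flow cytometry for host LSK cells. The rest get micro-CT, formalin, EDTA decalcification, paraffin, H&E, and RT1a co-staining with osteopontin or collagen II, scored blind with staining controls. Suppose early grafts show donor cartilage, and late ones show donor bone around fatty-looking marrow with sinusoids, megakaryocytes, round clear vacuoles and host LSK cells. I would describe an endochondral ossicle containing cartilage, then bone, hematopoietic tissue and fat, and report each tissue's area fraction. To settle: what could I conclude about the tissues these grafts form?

Each tissue in the description needs a path from the living graft to something we can recognise on a slide. Cartilage keeps its matrix through processing, and collagen II with RT1a ties it to rat cells. Bone loses its mineral in EDTA, but micro-CT records that beforehand. Osteopontin alone is not specific to bone, although bone morphology and donor staining together make the assignment convincing. Early cartilage followed by bone and marrow supports an endochondral route, without proving that individual chondrocytes became osteoblasts.

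Could the blood-forming cells simply be passing through? Circulating LSK cells are rare, and sinusoids with megakaryocytes argue for established marrow. Flow and histology use different grafts, but they support each other at the group level. We can reasonably describe host hematopoietic tissue housed in donor bone.

Fat takes a different path. The solvents used for paraffin embedding remove lipid, so we end up scoring the holes it may have left. Round clear spaces in marrow are usually adipocytes, but in these grafts they could also include empty sinusoids or pockets left by degraded Matrigel. Nothing in the panel positively identifies them, and blind scoring would count the same wrong holes consistently. That matters once we report a fat area fraction.

Even true adipocytes could have come from either animal. Host cells readily enter subcutaneous Matrigel and can form fat there, and the marrow shows that mouse cells have moved in. Fat inside a rat-derived shell therefore need not be a product of rat progenitors.

I would add one precaution, which is to co-stain spare sections for perilipin-1 and RT1a, counting only perilipin-rimmed spaces as fat and calling them donor-derived only where the rat signal is clearly theirs. Perilipin survives paraffin processing, so we need no extra animals. We can be fairly confident of an endochondral ossicle with donor cartilage and bone supporting host hematopoiesis. Until that stain is done, fat is probable, but its area risks overstatement and its origin remains unknown.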